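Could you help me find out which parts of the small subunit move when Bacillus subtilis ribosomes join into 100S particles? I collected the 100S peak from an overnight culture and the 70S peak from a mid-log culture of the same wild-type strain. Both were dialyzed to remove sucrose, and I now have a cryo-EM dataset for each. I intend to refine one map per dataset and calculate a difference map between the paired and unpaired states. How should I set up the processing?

Define the two states particle by particle, because your mid-log sample may contain many true dimers. B. subtilis has long-form hibernation promoting factor (HPF), which is itself dimeric. A ribosome carrying it sediments at 70S and can probably capture a vacant partner after collection. Making one map per tube could put paired ribosomes on both sides of the subtraction and weaken the differences you want.

1. Inspect both datasets for pairs, starting with the mid-log images.
2. Mark dimers (D) and monomers (M) by hand in a subset of each. Calculate 2D/(2D+M), the share of ribosomes paired on that grid, which may differ from the share in cells.
3. Check your picker against these marks. A dimer has little mass in its middle, so picks drift off center, and classification may leave monomers mixed in. If so, pick manually.
4. Accept pairs as dimers only if they share a reproducible 30S–30S contact, allowing for rotations of tens of degrees.
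5. Classify dimers from both samples together with their source labels. Pool them if the sources mix across classes.
6. Refine with a soft mask on one 30S subunit, since motion between partners blurs a whole-dimer map.

For a dependable unpaired reference, prepare ribosomes from a strain lacking HPF or its C-terminal dimerization domain. The truncation suits your question better, because a full deletion also removes the part of HPF that binds the ribosome. Check HPF occupancy in both maps and filter them to the same resolution before subtracting.

The evidence for dimer-rich 70S fractions is limited to one species and protocol, so let your own counts guide you. If you find pairs, run the dialyzed 70S material on another gradient and immunoblot it for HPF. A new 100S peak would show that the dimers were there before freezing.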